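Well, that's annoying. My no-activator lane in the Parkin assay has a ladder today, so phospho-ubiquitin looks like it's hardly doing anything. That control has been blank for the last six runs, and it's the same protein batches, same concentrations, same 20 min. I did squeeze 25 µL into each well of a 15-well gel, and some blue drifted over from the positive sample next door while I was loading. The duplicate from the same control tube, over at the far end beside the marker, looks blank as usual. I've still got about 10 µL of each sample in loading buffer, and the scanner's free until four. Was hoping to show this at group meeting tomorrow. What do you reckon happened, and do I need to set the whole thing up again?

That's almost certainly spillover from the positive lane. You saw the blue drift, and the duplicate from the same tube is blank, so there's no need to repeat the reactions. Just rerun the leftovers.

1. Spin the tubes down and load 8 µL of each into rinsed wells on a fresh gel.

2. Load the control first, with a lane of sample buffer between it and the positive.

3. Scan before four, increasing the exposure or gain because you're loading about a third as much.

If time runs out, show today's whole gel, label the spillover and point to the clean duplicate. Only set up fresh reactions if the isolated control still has a ladder. Next time, keep those wells to about 15 µL.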